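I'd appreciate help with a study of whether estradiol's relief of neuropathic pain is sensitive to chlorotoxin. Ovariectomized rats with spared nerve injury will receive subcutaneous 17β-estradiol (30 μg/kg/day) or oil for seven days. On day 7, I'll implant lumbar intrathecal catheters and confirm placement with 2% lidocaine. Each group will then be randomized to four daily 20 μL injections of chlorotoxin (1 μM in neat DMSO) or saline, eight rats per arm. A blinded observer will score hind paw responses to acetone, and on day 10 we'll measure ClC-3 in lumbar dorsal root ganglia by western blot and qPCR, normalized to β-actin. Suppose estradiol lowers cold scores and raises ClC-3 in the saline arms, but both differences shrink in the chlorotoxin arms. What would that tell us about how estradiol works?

The chlorotoxin arms differ from the saline arms in two ways: each injection delivers 20 pmol of peptide and about 22 mg of DMSO. A rat has only a few hundred microlitres of cerebrospinal fluid, so 20 μL gives roughly 5 to 10% DMSO even after complete mixing, and far more beside the lumbar roots. Such concentrations can alter membranes and nerve conduction, while neat solvent can damage myelin and provoke inflammation. Four doses could plausibly change both acetone responses and ganglion gene expression as much as estradiol does.

Giving DMSO to both the estradiol and oil groups does not cancel this problem. Suppressed conduction could push both towards low cold scores, while irritation could push both towards high scores, and either would shrink the difference. Neuronal injury could likewise obscure a rise in ClC-3. By comparison, the oil, catheter surgery, brief lidocaine block and time since the last estradiol dose are shared with the saline arms, where the estradiol effect persists.

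The peptide also has other actions. Chlorotoxin is not an established selective ClC-3 blocker, and its proposed binding partners include MMP-2, annexin A2 and neuropilin-1. Blocking a channel also need not lower its mRNA or protein, so the smaller expression difference would not confirm that the intended target was engaged.

The result would show that estradiol reduces cold hypersensitivity and raises ganglion ClC-3 in the saline arms. It would not show that the relief is chlorotoxin-sensitive or mediated by ClC-3, because DMSO alone could produce the same attenuation. Chlorotoxin is water-soluble, so the best fix is to dissolve it in saline or artificial cerebrospinal fluid and give controls the identical vehicle. If DMSO is retained, both hormone groups need DMSO-only arms. Attenuation against a matched vehicle would support chlorotoxin sensitivity, while a role for ClC-3 would require a selective test such as knockdown.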